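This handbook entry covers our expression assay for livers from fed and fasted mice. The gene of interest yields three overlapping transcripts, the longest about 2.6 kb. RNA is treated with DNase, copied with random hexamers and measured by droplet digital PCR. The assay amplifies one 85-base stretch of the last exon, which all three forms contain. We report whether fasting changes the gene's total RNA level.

A hasty verdict that hexamers had spoiled these counts would waste good cDNA. Copying RNA in pieces matters when several regions of one molecule must reach the same droplet. This assay has a single amplicon, so proceed as usual.

1. Keep the hexamer protocol and use equal RNA inputs, because consistent conversion makes samples comparable.
2. Include no-template and no-reverse-transcriptase wells, because they reveal contamination and genomic DNA.
3. Calculate copies per droplet as −ln(1 − p), where p is the positive fraction, because a droplet can hold several copies.
4. Divide by droplet volume, correct for dilution and normalize to validated reference genes, so that loading differences do not pass for a fasting effect.
5. Report total expression, because a shared amplicon cannot distinguish the forms.

Reconsider only if a project needs linked regions. Overlapping transcripts up to about 3 kb would then call for SuperScript IV with one gene-specific 3′ primer. Linkage results vary between labs, so that assay would need checking on RNA of known integrity.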